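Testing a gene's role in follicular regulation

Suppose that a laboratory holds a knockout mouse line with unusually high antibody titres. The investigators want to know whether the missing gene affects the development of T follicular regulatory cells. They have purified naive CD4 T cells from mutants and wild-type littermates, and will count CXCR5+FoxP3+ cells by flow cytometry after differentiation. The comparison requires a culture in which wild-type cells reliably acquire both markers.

One stimulation with TGF-β present from the outset is sufficient. TGF-β induces CXCR5 as well as FoxP3, and the IL-2 that activated cells secrete maintains FoxP3 without shutting off CXCR5.

Combining Treg and follicular helper recipes destroys this balance. Supplementary IL-2 represses CXCR5, whereas neutralising IL-2 lowers FoxP3. IL-6 with IL-21 largely eliminates newly induced FoxP3, although Tregs taken from immunised animals withstand the pair.

For each genotype, place 4×10⁴ cells in 200 µL complete RPMI in flat-bottom 96-plate wells coated with 2 µg/mL each of anti-CD3 and anti-CD28. Immediately add TGF-β, anti-IFN-γ and anti-IL-4, and nothing further. Titrate from 5 ng/mL for the cytokine and 10 µg/mL for each antibody. Stain for surface CXCR5 and intracellular FoxP3 after 3.5 days in the same wells. Earlier sampling underestimates the yield because FoxP3 appears first.

About two-fifths or more of wild-type cells should carry both markers. This expectation comes from a single laboratory, so establish it locally, anchoring the gates with controls that lack TGF-β, receive IL-2, or receive IL-6 plus IL-21.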